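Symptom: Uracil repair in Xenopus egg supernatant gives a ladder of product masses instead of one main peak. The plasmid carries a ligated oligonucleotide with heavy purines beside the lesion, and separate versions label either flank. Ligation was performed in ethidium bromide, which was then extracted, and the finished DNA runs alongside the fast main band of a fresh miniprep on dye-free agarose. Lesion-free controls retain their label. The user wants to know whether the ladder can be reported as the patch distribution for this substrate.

Likely explanation: The ladder represents real repair patches of different lengths and can be quantified normally.

What has been ruled out: An ordinary ligation leaves plasmids relaxed. In egg extract this suppresses most patches longer than two nucleotides, so such substrates call for a comparison with gyrase-treated DNA. Here the circles were sealed while unwound by ethidium, and they became negatively supercoiled when it was removed. Their mobility on the dye-free gel confirms supercoiling. There is no need to add gyrase or rebuild the substrate, and a broad spread of lengths is reasonable for this DNA.

Action:

1. Use a time course to confirm that repair has finished, which usually takes about an hour. A product that has gained thymine and lost one heavy purine lies only about 1 Da from the unrepaired strand, so leftover substrate can confuse the assignment.
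2. Excise the labeled fragment, desalt it and collect a negative-ion electrospray spectrum.
3. Convert every peak using mass = charge × (m/z + 1.008). Check that different charge states give the same mass.
4. Assign products relative to the starting strand. Add 14 Da for the change from uracil to thymine, and subtract about 15 Da for each fully ¹³C/¹⁵N-labeled purine replaced.
5. Divide the height of each product peak by the sum for all repair products.
6. Tabulate the two flanks separately. Egg extract commonly removes a nucleotide or two on the 5′ side, so an intact 3′ label does not by itself demonstrate single-nucleotide repair.
7. List molecules that have lost every label as having patches of at least that length.

Reporting: Give the distribution with the flanking sequence and extract concentration, and state that the input was negatively supercoiled. It describes repair of this plasmid under these conditions, and it need not match repair in chromatin.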